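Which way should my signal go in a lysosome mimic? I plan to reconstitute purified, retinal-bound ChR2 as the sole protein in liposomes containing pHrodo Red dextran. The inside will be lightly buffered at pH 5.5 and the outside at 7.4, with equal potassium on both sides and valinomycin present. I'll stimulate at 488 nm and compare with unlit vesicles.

**Best answer:** Opening a proton channel in an acidic compartment can mislead when an active pump shares the membrane, because the pump's response may outweigh the leak. In HEK293T lysosomes, ChR2 lowers pH, probably by letting cations out and so helping V-ATPase. Raising pH there without inhibitors calls for the chloride pump NpHR3.0 and 594 nm light.

That reversal needs something to drive protons uphill, though, and ChR2 is your only protein. Potassium and valinomycin hold the voltage near zero, leaving the pH gradient to set the direction.

So protons will leave, the interior will become less acidic, and pHrodo will dim faster than in the unlit sample. Plot background-subtracted F/F0 as usual. With no pump present, you can predict the direction from ChR2's proton permeability and run the experiment as written.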